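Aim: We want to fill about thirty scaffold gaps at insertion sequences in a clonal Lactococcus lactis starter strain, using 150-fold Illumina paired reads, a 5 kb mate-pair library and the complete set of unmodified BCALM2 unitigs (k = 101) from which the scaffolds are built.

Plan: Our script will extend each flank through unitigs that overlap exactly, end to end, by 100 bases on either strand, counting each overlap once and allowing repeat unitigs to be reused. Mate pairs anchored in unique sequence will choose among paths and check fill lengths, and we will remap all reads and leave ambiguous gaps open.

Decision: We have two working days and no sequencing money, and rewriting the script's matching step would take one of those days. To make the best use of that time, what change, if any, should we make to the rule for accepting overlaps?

With k set to 101, adjacent unitigs in the BCALM2 graph share exactly 100 bases at their ends, in one orientation or the other. Because we have the complete, unmodified set, our rule recovers the graph's own connections. Trimmed or polished contigs might need a more forgiving match, but ours have been through neither process.

A true connection could still be missing if coverage failed. Assuming 150-base reads, each supplies 50 of these long k-mers, so our 150-fold base coverage becomes about 50-fold, or perhaps 30 to 40 after sequencing errors. That is far above a usual abundance cutoff of two or three, and multicopy insertion sequences will be deeper still. Reads barely longer than k would be another matter, but then we would hardly have usable scaffolds. An isolated dropout in a very AT-rich flank remains possible and would just leave that gap open.

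Allowing shorter overlaps or mismatches to rescue such a case would probably cost more than it gained. Copies of one insertion sequence may differ by only a base in a hundred, so tolerating even one mismatch could join copies that the graph had correctly separated. Demanding longer overlaps would reject the real joins. Counting each overlap once prevents its reverse complement from appearing as a second route, while reusing repeat unitigs lets one collapsed element fill several gaps, as it should.

Our real difficulty will be choosing among valid paths. Most lactococcal insertion sequences are about 1 to 1.5 kb long, so 5 kb mate pairs should comfortably bridge a single element and usually two. Their length spread, probably several hundred bases, should let a group of pairs expose an extra or missing copy. Longer arrays and nearly identical internal variants may stay unresolved, but a different overlap rule would add no information about them, and we already plan to remap the reads and leave ambiguous gaps open.

We should keep the exact 100-base rule unchanged and spend both days running the fills and the planned checks. We can be very sure of the rule, even though we may not close all thirty gaps.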